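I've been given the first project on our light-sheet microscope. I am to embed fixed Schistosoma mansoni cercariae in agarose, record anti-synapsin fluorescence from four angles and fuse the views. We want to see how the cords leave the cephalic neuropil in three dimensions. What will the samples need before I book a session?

I want even labeling through the body, so my instinct is to open it up with Proteinase K. But that treatment impairs synapsin staining in these larvae, and extra viewing angles cannot recover label that was never there. The enzyme probably damages the epitope, although the SDS or post-fixation that goes with it could be at fault. I'll therefore replace the preparation as a whole.

The larvae will get 2 hours in 4% formaldehyde, final concentration, in artificial pond water, then 20 minutes in PBS containing 1% SDS. There will be no digestion or second fixation. After rinsing and blocking, I'll add the Drosophila synapsin monoclonal. Tyramide gives better signal-to-noise than Alexa Fluor secondaries, so next come peroxidase secondary at 1:100 for 2 hours at room temperature, 2 hours of washing and fluorescein tyramide at 1:50.

This fixation and permeabilization work, though they haven't been shown to be the best option. I need visible cords and neuropil, so these are the animals I'll embed.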